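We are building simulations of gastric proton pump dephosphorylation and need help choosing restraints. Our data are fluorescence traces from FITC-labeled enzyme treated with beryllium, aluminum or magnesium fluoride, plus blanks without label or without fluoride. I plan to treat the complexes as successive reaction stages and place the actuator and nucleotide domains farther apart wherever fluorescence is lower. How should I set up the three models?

Remove the aluminum fluorescence from your inputs before building anything. Aluminum fluoride can strongly quench FITC in an apparently nonspecific way, so your rule could invent a wide domain opening at the transition state. Blanks missing either label or fluoride cannot expose this. Subtracting a free-dye measurement is also unsafe, because bound dye may respond differently.

Base that model on structural data. With antagonist bound, the aluminum and magnesium fluoride forms look alike at low resolution, although finer differences remain possible.

Next, record genuine E2P by adding 5 mM MgCl₂ and 5 mM phosphate to labeled membranes in potassium-free buffer. Express this and your two remaining traces, under matched conditions, as 100 × (plateau − baseline)/baseline after dilution and drift corrections. Beryllium should rise with the reference by somewhat under a tenth, and magnesium should fall about as much.

Use those directions only as qualitative checks. Brightening fits the actuator domain shielding the dye, and dimming fits domain separation. Neither supplies distances or gate positions, so take numerical restraints from structures.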